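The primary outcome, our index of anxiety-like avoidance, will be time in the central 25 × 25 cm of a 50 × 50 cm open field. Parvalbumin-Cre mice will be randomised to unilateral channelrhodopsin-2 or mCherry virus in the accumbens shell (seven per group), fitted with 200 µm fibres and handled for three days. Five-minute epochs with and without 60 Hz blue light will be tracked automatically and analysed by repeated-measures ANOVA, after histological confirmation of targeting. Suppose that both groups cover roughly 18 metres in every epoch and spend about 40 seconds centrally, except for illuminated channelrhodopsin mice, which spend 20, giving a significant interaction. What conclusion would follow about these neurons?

Blue light does more than open channelrhodopsin: it warms tissue and can leak from the ferrule as a visible cue. Either would have to halve centre time to explain your result, yet the mCherry mice get the same light, surgery, virus exposure and tether and stay at 40 seconds. Channelrhodopsin expression alone isn't responsible either, since those mice behave normally with the light off.

Unilateral stimulation could also alter movement, keeping mice near the walls for motor reasons. However, distance stays at 18 metres, which argues against freezing or hyperactivity. A turning bias could preserve distance, but it would have to be pronounced to halve centre time. That is unlikely with confirmed shell targeting and would be obvious in your existing tracks.

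You can conclude that optogenetically stimulating parvalbumin neurons in the accumbens shell is sufficient to acutely increase anxiety-like avoidance in the open field, reducing centre time from about 13% to 7% of the epoch without changing overall locomotion. That applies to your 60 Hz stimulation; whether their natural activity is required for avoidance is a separate question for an inhibition experiment.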